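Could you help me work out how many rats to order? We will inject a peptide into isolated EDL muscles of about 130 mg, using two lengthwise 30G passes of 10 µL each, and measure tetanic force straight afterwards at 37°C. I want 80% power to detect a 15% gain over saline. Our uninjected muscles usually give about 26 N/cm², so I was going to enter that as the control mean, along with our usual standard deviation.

Change the control mean first. Those two passes are likely to cost about 30% of maximal force, although the needle's width would suggest a few percent. Plan on 0.7 × 26, or about 18 N/cm². A 15% gain is then about 2.7 N/cm² instead of 3.9.

For independent groups and a two-sided 5% significance level, use n ≈ 16 × (SD ÷ difference)² muscles per group. If the standard deviation stays the same, you need about twice as many as your original calculation would give.

The 0.7 is only thinly supported, so pilot untreated, needle-only and saline muscles before placing the full order. Match their handling times and measure at 100–200 Hz, where the damage shows. Expect untreated muscles near your usual value and the other two groups together below it. Put the pilot's saline mean and standard deviation into the formula.

If you want stronger controls, try fewer or shorter passes, then keep the technique fixed. Reducing the volume is unlikely to help, because the puncture accounts for the loss.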